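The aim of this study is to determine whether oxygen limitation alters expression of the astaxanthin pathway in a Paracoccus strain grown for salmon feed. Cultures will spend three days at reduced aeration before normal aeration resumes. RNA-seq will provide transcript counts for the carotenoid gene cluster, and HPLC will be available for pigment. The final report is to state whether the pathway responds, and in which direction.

**Rationale.** No gene will be designated to represent the cluster. In one cultured Microcystis strain, nitrogen deprivation lowers microcystin per cell while some synthesis genes lose counts, others show no detectable change, and several tailoring and transport genes gain counts. It is not known whether oxygen-limited Paracoccus does likewise, and we have no validated marker. A single gene could therefore overlook a response or misstate its direction.

**Sampling.** We will use three oxygen-limited and three fully aerated cultures. RNA, cell counts, astaxanthin and an indicator of oxygen stress will be sampled together at 10:00 daily, from baseline through four days of restored aeration. Recovery is included because pigment may normalise before all transcripts do. We accept the large sample load, although this design has never been benchmarked against a smaller one.

**Counting.** Libraries will preserve strand information. Only sense reads will count as mRNA, and each cluster gene will be counted separately. Normalisation will use genome-wide counts.

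**Estimation.** For each gene and day, we will estimate the log2 fold change against same-day controls, with a 95% confidence interval. The culture will be the unit of replication. Astaxanthin per cell will be compared in the same way. We will apply no twofold cutoff, since the rises in Microcystis can be smaller than that.

**Interpretation.** All genes will appear on a shared time axis with pigment and the stress indicator. An interval spanning zero will be described as no detectable change in that gene, and never as an unresponsive pathway. Opposing readings will be reported individually, without averaging them away or assigning them a mechanism.

**Decision rule.** We will state one direction for pathway expression only where the genes support it together. A marker will be adopted for later runs of this strain, treatment and time window if it tracks the remaining genes and astaxanthin. Otherwise, later runs will retain the whole cluster and the pigment assay.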